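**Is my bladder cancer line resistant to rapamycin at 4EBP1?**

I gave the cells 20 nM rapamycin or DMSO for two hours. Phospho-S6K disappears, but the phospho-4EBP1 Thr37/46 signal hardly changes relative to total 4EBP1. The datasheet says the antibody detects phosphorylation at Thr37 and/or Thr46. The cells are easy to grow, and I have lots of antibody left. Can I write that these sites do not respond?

**Best answer**

Not yet. Your antibody counts 4EBP1 carrying one phosphate along with 4EBP1 carrying two, and inhibition can turn the second kind into the first. Roughly:

Band fold change = f × single fold change + (1 − f) × double fold change

Here f is the single form's share of baseline signal. If f were a third, doubling the single form and halving the double would leave your band unchanged. Direct evidence for such masking is limited, so test your own cells:

1. Grow SILAC cultures, giving light cells DMSO and heavy cells rapamycin. Mix equal amounts of protein.
2. Denature, reduce, alkylate and trypsinise 100–200 µg, then desalt on C18.
3. Capture overnight at 4°C with your Thr37/46 antibody covalently attached to beads. Separately capture an unmodified 4EBP1 peptide.
4. Wash, run MALDI and confirm the two forms, which lie 79.97 Da apart. Heavy partners add 8 Da per lysine and 10 per arginine with Lys8/Arg10.
5. Divide each form's heavy/light ratio by the unmodified peptide's ratio.

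Swapping labels should invert the raw ratios. If the double form falls while the single rises, these sites do respond.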